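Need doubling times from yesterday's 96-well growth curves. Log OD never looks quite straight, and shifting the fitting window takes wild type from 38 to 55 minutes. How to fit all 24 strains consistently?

Use one sliding-window rule for every well. Subtract the medium blank, fit ln(OD) against time over windows of about 60 to 90 minutes with at least five points, and take the steepest slope. Doubling time is ln(2) divided by that slope. Only allow windows between about 0.02 and 0.2 corrected OD, raising the floor if those readings are noisy.

Check the blank first, because leftover background flattens the early curve and oversubtraction steepens it. If the slope still declines steadily, growth probably is slowing throughout, so compare strains over one fixed OD interval, such as 0.03 to 0.12.

Fit wells separately, inspect the fits, and confirm that the strain ranking survives a modest change of window. Next time, a 1:1,000 inoculum will help cells leave lag before they become measurable.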